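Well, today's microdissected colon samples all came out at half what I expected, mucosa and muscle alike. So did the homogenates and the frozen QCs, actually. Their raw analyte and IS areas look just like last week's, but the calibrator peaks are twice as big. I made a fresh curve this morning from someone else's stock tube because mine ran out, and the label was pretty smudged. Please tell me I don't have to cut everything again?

You almost certainly don't have to cut anything again. Your samples and QCs gave the same raw signals as last week, and only the calibrators changed. The borrowed stock is most likely twice the concentration you assumed, which would double the slope and halve every result. A twofold slip while diluting it is the other candidate.

Ask the owner to check the concentration in their notebook, and look over your dilutions. Check the calibrators' IS areas too: they should be unchanged if the stock is responsible.

To confirm, prepare a stock from a fresh weighing, dilute it and the borrowed one to the same nominal concentration, and inject each in triplicate with IS. A twofold difference identifies the stock, while agreement points to this morning's dilutions.

If you can document the true concentration, correct the calibrator values and reprocess, checking that the QCs fall within 15% of nominal. Your lowest standard will also be twice as high, so look for samples that now fall below it. Otherwise, reinject the existing extracts with a fresh curve and QCs. Avoid simply doubling the results because the QCs would then fit.

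For now, cap and chill the remaining extracts, and keep the borrowed tube and today's working solutions for the comparison.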